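A vaccine potency assay measures intact antigen by letting it capture antibody, then detecting the leftover antibody on a plate. The preservative thimerosal reaches the plate too and lowers the signal, possibly by damaging reagents. A preservative-free standard escapes this, so potency can be overstated. Any ingredient present in samples but missing from standards can mislead in this way.

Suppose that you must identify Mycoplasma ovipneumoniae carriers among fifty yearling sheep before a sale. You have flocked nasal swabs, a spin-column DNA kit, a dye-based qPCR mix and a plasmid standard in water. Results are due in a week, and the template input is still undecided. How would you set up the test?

Samples and standards again reach the reaction in different company, and that company can weaken the response.

| Vaccine assay | Sheep test |
|---|---|
| Antigen | Mycoplasma DNA |
| Preservative | Swab material surviving extraction |
| Preservative-free standard | Plasmid in water |
| Low signal overstates potency | Low signal hides carriers |

The vaccine remedy is a reference of matching formulation. That will not serve here, because swabs vary and no calibration restores a vanished signal.

Instead, test every extract both neat and at 1:10, counting either well if its melt peak is correct. Nasal extracts can inhibit so strongly that dilution finds several times more positives, although the evidence for that size is thin. Most carriers may still escape, so obtain long swabs and sample the nasopharynx, where there is more target and less inhibition.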